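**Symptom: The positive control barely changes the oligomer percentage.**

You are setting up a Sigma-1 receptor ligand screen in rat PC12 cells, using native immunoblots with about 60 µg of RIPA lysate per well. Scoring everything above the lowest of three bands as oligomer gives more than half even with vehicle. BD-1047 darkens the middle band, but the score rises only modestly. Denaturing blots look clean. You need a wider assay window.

**Likely cause:** Your score probably includes a top band that is not receptor. This constant background inflates the vehicle value and dilutes the response. An antibody can be specific for denatured protein yet bind other material under native conditions.

**Checks:**

1. Put knockout and wild-type lysates side by side on a native gel. This is the deciding test, and any band that persists must be rejected.
2. Load 25 µg beside 60 µg. Expect less top signal, but remember that real bands fade too. Keep the higher load only if the bands remain distinct.
3. Give live cells 2 µM BD-1047 for three hours. The lowest band should lose signal as the middle gains it.

**Fix:** Measure only the knockout-sensitive middle band (oligomers, O) and lowest band (protomers, P), and rescore each lane as O/(O+P). Do not normalise to a separate denaturing blot.

**Caution:** Support for this pattern comes from a narrow set of conditions, and milder detergents can preserve real large complexes. Keep the assignments provisional until you have a knockout, and recheck whenever the cells, antibody or buffer change.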